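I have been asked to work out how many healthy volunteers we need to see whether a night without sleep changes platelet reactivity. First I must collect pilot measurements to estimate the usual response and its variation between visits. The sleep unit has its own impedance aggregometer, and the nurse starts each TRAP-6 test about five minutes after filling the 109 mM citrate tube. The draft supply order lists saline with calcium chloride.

Run the pilot and the main experiment with plain 154 mM NaCl. That is my advice, because the recruitment figure will only hold for the conditions behind it.

I can see why calcium was ordered, since 3 mM CaCl₂ boosts citrated blood that has stood for 30 to 120 minutes. Our blood will be too fresh. At five minutes I should expect calcium to deliver only about seven tenths of its eventual TRAP response, whereas plain saline is already complete and seems to give more. With calcium, uneven delays could also inflate the variation I am trying to estimate.

Because this rests on little evidence, I will first divide several volunteers' samples between the two diluents at five and 30 minutes, and examine the mean paired differences with their confidence intervals. Then I will fix the diluent, log every delay, and measure repeat visits. The standard deviation of those within-person differences goes into the paired sample-size calculation. If testing later moves to a distant laboratory, I will revisit both the diluent and the estimate.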